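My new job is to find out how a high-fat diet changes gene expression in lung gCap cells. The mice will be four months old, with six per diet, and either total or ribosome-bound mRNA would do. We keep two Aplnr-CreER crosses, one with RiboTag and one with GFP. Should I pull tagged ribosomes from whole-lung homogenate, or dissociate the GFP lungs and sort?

Both routes let a single driver decide whose RNA I read. When a driver marks some related cells along with its target, the readout is a weighted average, and it can move simply because the weights move. So I care about which route gives me a second chance to select.

The pulldown gives none, because a tagged ribosome from a vein binds the beads just as one from a capillary does. If the diet altered the proportion of labeled venous cells, I could report venous genes as regulated in capillaries. I don't know how much those cells contribute to a pulldown, but I have reason to suspect that they contribute.

In lung, Aplnr-CreER labels arterial and venous subsets besides gCap cells, around 4% of the label in tissue, with the smallest vessels possibly overlooked. Labeled venules even express Gpihbp1 and Npr3. A plain CD31⁺ GFP⁺ sort is therefore also just gCap-enriched, and its purity is unmeasured, but intact cells can take more antibodies.

I'll sort, accepting the digestion step. The pilot will exclude CD157⁺ cells and keep Kit-high ones, with boundaries from fluorescence-minus-one controls. I'll adopt those gates if Slc6a2, Amigo2 and Gja5 are depleted against the parent population. Failing that, I'll ask for single-cell sequencing.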